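A mouse geneticist who buys an rd6 colony naturally assumes that its retinal degeneration comes from rd6. But the animals may also carry rd10, a recessive mutation in an exon that the routine screen never examines. Pups inheriting two copies degenerate quickly, and a slow disease looks severe. Notice what is general here. A stock is certified by one observation, and then trusted for things that the observation couldn't see.

Now let's make a prediction in wheat.

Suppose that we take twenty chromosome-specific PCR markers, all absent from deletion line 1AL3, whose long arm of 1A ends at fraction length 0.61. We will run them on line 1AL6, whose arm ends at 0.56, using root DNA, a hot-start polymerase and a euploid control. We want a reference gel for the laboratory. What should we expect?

You may want to say twenty blanks, since the shorter arm should lack everything that the longer one lacks. But we certified this stock by one method and are questioning it by another, which lets unnoticed contents speak. Chromosome measurement corresponds to the routine mouse screen, and surviving distal DNA to rd10. Any surprise will be an extra band, tempting us to move a distal marker toward the centromere.

The analogy only tells us to look. It is a particular fact that 1AL6 retains some markers from the 0.61–1.00 bin, so expect that some of ours may amplify. I can't tell you how many, since the evidence is thin, and translocation is only a proposed explanation. Don't relocate those markers. Add 1AL1, broken at 0.17, and confirm that it lacks all twenty. Then let 1AL3 and 1AL1 define the bins, and label the 1AL6 lanes as supplementary.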